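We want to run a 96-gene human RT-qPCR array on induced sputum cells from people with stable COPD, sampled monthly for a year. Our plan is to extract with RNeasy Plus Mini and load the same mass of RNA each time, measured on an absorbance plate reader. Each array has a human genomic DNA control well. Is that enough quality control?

You could pass that control and still load less RNA than you think. Sputum extracts retain bacterial DNA after the eliminator column, which your reader counts and your human control misses. Before that column, vortex the cells in the kit's lysis buffer for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, then spin and load the supernatant. This gives better template than repeated DNase. Check the RNA by universal bacterial PCR without reverse transcription. If only a spiked control amplifies, run your arrays. If blanks amplify, check the reagents. If samples amplify with clean blanks, add DNase.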